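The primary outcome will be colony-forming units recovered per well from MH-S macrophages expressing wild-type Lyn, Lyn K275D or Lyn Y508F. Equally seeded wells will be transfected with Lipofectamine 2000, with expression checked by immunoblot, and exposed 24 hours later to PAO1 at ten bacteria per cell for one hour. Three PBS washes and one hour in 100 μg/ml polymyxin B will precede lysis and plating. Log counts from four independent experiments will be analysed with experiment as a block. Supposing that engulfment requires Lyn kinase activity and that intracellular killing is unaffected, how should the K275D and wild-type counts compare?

Polymyxin B kills extracellular PAO1 and enters macrophages poorly over one hour, so the colonies recovered represent bacteria that were engulfed and remained alive. With intracellular killing unchanged, differences in counts will track differences in uptake. K275D disrupts the lysine needed for catalysis, and the overexpressed protein is expected to compete with endogenous Lyn, whereas Y508F removes the inhibitory phosphorylation site and leaves the kinase active.

Counts per well also depend on how many macrophages remain attached and intact. For cell loss to explain a difference, however, one construct would have to remove substantially more cells than another. The wells are seeded equally, receive the same transfection reagent and washes, and express proteins differing by one residue. PAO1 lacks the rapidly lytic toxin ExoU, and one hour at ten bacteria per cell, followed by an hour in antibiotic, should cause only modest damage, largely shared across groups. Differential survival is therefore unlikely to determine the result.

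We expect K275D wells to yield fewer colonies than wild-type wells, and will read this as reduced engulfment. The reduction should be partial, because untransfected cells and residual endogenous Lyn activity will still support uptake. Y508F counts should match or exceed wild-type counts. We will back-transform the blocked difference in log counts and report the K275D to wild-type ratio with its 95% confidence interval, with a ratio below one as the predicted outcome.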